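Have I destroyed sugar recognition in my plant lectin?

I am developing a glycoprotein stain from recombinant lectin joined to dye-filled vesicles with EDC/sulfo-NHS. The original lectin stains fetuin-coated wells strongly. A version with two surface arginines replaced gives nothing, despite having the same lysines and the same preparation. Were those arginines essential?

Proteins with matching lysines can still couple differently through EDC/sulfo-NHS. Replacing other residues probably alters how much attaches and whether the binding site stays exposed, so an active lectin can look dead. Evidence for this is narrow, so test it on yours. Add the same Avi-tag to both versions, away from the sugar site, biotinylate with BirA, and remove free biotin. Compare equal molar amounts on one batch of streptavidin vesicles, staying at or below the loading that gives peak signal. Until then, treat the blank as a possible attachment artifact.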